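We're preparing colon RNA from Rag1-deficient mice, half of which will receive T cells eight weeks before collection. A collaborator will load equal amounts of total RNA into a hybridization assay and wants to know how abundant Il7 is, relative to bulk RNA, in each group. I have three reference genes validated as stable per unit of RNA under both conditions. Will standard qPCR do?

Yes, it will. Caution is needed when a tissue ratio is taken as expression per cell, because transfer can shrink the epithelium and push reporter light and Il7/β-actin in opposite directions. That varies across labs and warrants a local check in per-cell studies. Your collaborator needs abundance within bulk RNA, which your validated references provide. Sample the same colon region, reverse-transcribe equal RNA inputs, and confirm primer efficiencies. Divide each Il7 quantity by the geometric mean of the three reference quantities, and send the group fold change with its confidence interval.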